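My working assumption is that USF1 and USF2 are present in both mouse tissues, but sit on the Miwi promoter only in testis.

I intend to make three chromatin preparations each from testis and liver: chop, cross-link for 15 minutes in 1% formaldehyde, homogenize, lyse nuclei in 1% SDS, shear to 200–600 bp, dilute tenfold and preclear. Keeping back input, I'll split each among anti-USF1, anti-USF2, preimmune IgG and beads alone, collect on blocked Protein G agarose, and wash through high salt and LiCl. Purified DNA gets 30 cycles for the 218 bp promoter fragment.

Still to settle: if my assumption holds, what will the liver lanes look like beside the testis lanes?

The comparison depends on liver chromatin being recoverable and on unbound promoter DNA washing away. Formaldehyde modifies lysines as well as fixing USF to DNA, and 1% SDS unfolds proteins as well as opening nuclei, so epitope loss could produce a false negative. However, 15 minutes is ordinary fixation for chopped tissue, and dilution to 0.1% SDS, in the usual Triton-containing buffer, permits antibody binding. Chopping and homogenizing liver also release proteases, nucleases and glycogen, but fixation, nuclear isolation and cold handling with inhibitors limit their effects. Losses would need to be nearly complete and confined to liver to mimic tissue specificity, which is unlikely.

The beads have side activities too. Protein G binds mouse immunoglobulin from residual blood, but little should survive nuclear isolation and preclearing. An albumin blocker supplies no template, and salmon sperm DNA should not yield the mouse 218 bp product. Agarose retains some chromatin nonspecifically, which high salt and LiCl largely remove without breaking cross-links. Thirty cycles may reveal that residue faintly, but it would have to approach specific recovery to erase the contrast, and the IgG and beads lanes would expose it.

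Shearing cuts some copies between the primers, and purification loses some DNA, but both affect input and precipitates in each tissue. Neither creates a link between free liver USF and an unoccupied promoter.

If the assumption holds, testis will show a clear 218 bp band in the input, anti-USF1 and anti-USF2 lanes, with IgG and beads blank or faint. Liver will show a comparable input band, but both USF lanes will be blank or as faint as its controls. The antibodies still capture liver USF, but with other DNA attached. Amplifying a known liver USF target from those same eluates would confirm that the missing band reflects an unoccupied Miwi promoter.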